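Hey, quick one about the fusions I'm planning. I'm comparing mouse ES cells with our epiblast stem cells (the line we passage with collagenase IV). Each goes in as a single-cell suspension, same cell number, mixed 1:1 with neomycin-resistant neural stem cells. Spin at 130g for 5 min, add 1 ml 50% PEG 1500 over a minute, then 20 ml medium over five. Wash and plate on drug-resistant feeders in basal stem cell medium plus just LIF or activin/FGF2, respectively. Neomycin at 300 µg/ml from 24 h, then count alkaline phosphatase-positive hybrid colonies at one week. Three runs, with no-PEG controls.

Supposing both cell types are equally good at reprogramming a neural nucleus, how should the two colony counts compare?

A hybrid colony needs a cell to survive dissociation, fuse, reprogram its partner's nucleus and then grow up alone, so the count reflects all of those steps. Mouse ES cells clone well from single cells. Epiblast stem cells depend heavily on cell contact, which is why you passage them as clumps with collagenase. Separating them triggers ROCK-dependent contraction and apoptosis, and most die within roughly a day.

Could that loss be harmless here? It would have to affect both arms about equally, or be prevented by something in the medium. It falls mainly on the epiblast arm, though, and activin/FGF2 and feeders won't adequately protect those cells or hybrids that take on their character. The no-PEG controls won't reveal it, because neomycin kills the unfused pluripotent cells anyway.

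So even with equal reprogramming ability, expect far fewer colonies from the epiblast fusions, possibly almost none. Your stain pushes the same way, since mouse epiblast stem cells are usually weak or negative for alkaline phosphatase.

I'd give both arms the ROCK inhibitor Y-27632 at 10 µM, from an hour before dissociation through the first day or two after plating, and score colonies by Oct4 staining. Also plate each parent line through the same PEG treatment without neomycin, so you can adjust for the remaining difference in cloning efficiency before attributing any gap to reprogramming.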